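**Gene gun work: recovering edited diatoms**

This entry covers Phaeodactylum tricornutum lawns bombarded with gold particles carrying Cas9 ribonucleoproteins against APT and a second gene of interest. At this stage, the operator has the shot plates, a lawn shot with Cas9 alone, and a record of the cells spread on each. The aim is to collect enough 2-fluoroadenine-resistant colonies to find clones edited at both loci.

These cells will meet 2-fluoroadenine as newly made APT knockouts, so their selection plates should contain adenine, just as after electroporation.

1. **Leave the lawns unselected for two days.** Remaining APT protein would otherwise activate the drug.
2. **Make half-salinity L1 agar with 10 µM 2-fluoroadenine and 5 µg/ml adenine.** The supplement markedly raises knockout recovery, and unedited cells are still eliminated. Do not drop it because it injures wild-type cells or because mutants lack the salvage enzyme. Neither fact predicts its benefit, whose mechanism is unresolved.
3. **Wash off and replate all cells at several densities.** Crowding can produce background growth.
4. **On a first run, send half to selection plates lacking adenine.** Side-by-side evidence is sparse, so check the gain with your instrument: yield = colonies × confirmed edited fraction / cells plated.
5. **Put Cas9-only cells on both media and on plain agar.** Growth should occur only on the last, confirming selection and viability.
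6. **Wait two weeks or more, restreak, and genotype both alleles of each target.** Resistance reflects only APT loss.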